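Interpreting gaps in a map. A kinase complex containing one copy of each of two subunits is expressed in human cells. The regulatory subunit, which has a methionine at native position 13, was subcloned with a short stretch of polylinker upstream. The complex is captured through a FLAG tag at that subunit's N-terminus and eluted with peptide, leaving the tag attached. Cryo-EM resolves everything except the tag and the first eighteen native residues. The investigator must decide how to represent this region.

Leave these residues unmodeled and describe them as unresolved and probably mobile. Missing density deserves more suspicion when an untagged subunit is recovered through its partner, because leftover cloning bases may favor a downstream start whose product still assembles. In this preparation, however, capture depends on the subunit's own N-terminal tag. A chain beginning at methionine 13 would lack that tag, and each complex holds only one copy, so purification has selected for the intact terminus. Model building can proceed without a new construct or a truncation control.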